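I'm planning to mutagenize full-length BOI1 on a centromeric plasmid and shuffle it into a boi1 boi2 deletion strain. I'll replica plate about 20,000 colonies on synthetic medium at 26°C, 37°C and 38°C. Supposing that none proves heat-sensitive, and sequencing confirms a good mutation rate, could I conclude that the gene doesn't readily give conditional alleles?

Your negative result would rest on two tests at the severe end of a scale. Such tests cover milder conditions only if the defect grows steadily, and an organism's own response to stress can reverse that trend. Both your hot plates could lie where the cells compensate, so you might abandon a library that contains just what you want.

You therefore couldn't draw that conclusion. Several full-length boi1 mutants grow at 26°C, fail at 35°C and grow again at 37°C. The suspected reason is that heat raises PI(4,5)P2, which helps a weakened PH domain bind the membrane. You can't count on 38°C to expose them.

Keep the plasmid, since integration hasn't yielded these alleles, and replace the 38°C plate with one at a measured 35°C. Score after two days, save every colony that fails there regardless of its growth at 37°C, and confirm by serial dilution beside the parent.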